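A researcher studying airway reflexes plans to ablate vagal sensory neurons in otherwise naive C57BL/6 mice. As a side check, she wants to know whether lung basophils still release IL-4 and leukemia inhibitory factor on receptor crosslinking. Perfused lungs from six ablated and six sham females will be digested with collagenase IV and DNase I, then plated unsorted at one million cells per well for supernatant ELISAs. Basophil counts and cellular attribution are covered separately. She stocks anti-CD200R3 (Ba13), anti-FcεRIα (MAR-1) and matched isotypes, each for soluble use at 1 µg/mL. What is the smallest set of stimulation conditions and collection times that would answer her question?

The leanest conceivable design is one antibody, its isotype and one harvest, most obviously MAR-1 for about four hours. Anything more has to be justified by a way in which that design would leave either cytokine unanswered.

Start with whether the antibodies are interchangeable. Both can activate basophils, but FcεRI signals through its β and γ chains, whereas CD200R3 uses DAP12. Signal strength and duration may differ, and a stimulus sufficient for IL-4 need not release LIF. Nothing stated establishes which receptor elicits both from freshly digested lung. A blank in sham cells with just one antibody would say nothing about ablation, so both are worth keeping, in separate wells. Ba13 is a rat antibody and MAR-1 a hamster antibody, so each needs its own isotype.

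Next comes timing. Basophils make most of their IL-4 within a few hours. A naive lung suspension may supply only a thousand or so per well, surrounded by cells that can consume IL-4, so an overnight harvest risks losing a small signal. LIF cannot be assumed to follow the same schedule and may need longer to accumulate to ELISA levels. One compromise harvest could therefore miss either.

Other concerns add no wells. Mast cells carry both receptors, and MAR-1 also binds certain Fcγ receptors, but attribution is handled elsewhere. Digestion may provoke background LIF from stromal cells, but time-matched isotypes capture that and make a medium-only condition redundant. IgE sensitisation is unnecessary because both antibodies engage their receptors directly.

The answer is four conditions per mouse, namely Ba13, MAR-1 and their two isotypes at 1 µg/mL, collected from parallel wells at about 4 and 24 hours and assayed for both cytokines. That makes eight wells per mouse, with each increase over isotype compared between ablated and sham animals. The early window for IL-4 is fairly secure, while the best stimulus and time for LIF are considerably less certain.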